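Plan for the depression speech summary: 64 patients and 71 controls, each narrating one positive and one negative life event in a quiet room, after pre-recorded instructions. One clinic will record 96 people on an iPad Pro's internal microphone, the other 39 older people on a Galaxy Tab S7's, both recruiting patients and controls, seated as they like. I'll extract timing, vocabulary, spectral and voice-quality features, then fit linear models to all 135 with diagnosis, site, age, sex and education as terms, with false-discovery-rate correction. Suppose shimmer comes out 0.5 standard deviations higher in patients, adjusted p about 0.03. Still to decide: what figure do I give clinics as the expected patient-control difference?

I picture a patient settling in, perhaps leaning back and speaking softly through a painful memory. Softer phonation raises shimmer, and as the sound crosses the room, echoes, noise and the tablet's processing alter its cycle-to-cycle amplitude further. What gets measured is therefore partly the recording setup.

A site term removes a shared offset, but it cannot correct one tablet penalising quiet voices more, or older voices changing differently with depression. Those influences could plausibly rival 0.5 standard deviations. The iPad clinic carries about 70% of the weight, so differences of 0.7 there and zero elsewhere would still pool to 0.5. With site-specific standard errors of roughly 0.2 and 0.3, a nonsignificant interaction would offer little reassurance.

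I also picked shimmer from many features because it passed a threshold. Its rough 95% interval is 0.15 to 0.85, and false-discovery-rate correction does not undo the upward selection bias.

So I would not give clinics a single expected difference yet. I would report 0.5 as an exploratory, probably optimistic average, alongside each site's estimate and interval, noting that tablet, site and age are entangled. A transferable figure needs new participants recorded on both tablets simultaneously at a fixed distance.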